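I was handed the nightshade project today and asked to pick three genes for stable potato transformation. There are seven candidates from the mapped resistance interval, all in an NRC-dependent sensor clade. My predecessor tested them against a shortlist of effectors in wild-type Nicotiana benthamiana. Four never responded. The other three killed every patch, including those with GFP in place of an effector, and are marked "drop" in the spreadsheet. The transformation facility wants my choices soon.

I can't choose from this sheet yet, because the real resistance gene could be among the dropped three. A transferred sensor can trip N. benthamiana's own NRCs without an effector, hiding any specific response. I'm tempted to reclone under a milder promoter, but I could spend weeks on that and still get dead leaves.

First I'll put each of the three, alone, into wild type and nrc2/3/4. If the knockout survives while wild type dies, I'll work in the knockout from then on. Simply adding nightshade helpers to wild type would leave the resident ones active.

Next I need a nightshade NRC that is silent both alone and beside each candidate, yet works with a known sensor and effector. Coming from the same species doesn't ensure that, and this mismatch is too little studied for me to predict it.

Then I'll co-infiltrate candidate, helper and each effector, starting at OD600 0.2, and read the leaves on day three. A hit counts only if omitting the effector or substituting an unrelated sensor abolishes death. Candidates with such hits get priority for transformation, and infection tests will decide whether they protect.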